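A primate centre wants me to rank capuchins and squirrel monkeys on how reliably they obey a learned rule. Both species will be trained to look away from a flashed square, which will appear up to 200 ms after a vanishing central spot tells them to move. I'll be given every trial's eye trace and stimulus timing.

Most people would start by ranking percent correct. But macaques in gap tasks dip below chance roughly 100 ms after the cue before recovering, and if these species do likewise, the quicker one could lose on speed alone. Results also differ across labs, so I need our own curves.

I'll plot each species' accuracy against eye movement onset minus square onset, keeping early guesses. Where a curve keeps climbing, I'll try allowing more time and sampling past 300 ms. I'll rank them only on errors made after each curve flattens.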